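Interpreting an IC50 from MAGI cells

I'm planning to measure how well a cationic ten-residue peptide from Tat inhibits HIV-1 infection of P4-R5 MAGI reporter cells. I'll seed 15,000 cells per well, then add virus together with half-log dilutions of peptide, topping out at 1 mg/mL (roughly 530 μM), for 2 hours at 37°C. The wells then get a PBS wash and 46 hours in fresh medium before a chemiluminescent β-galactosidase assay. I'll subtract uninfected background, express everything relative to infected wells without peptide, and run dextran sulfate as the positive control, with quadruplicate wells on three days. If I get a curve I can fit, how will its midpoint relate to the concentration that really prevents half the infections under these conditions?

Your assay works best for inhibitors that wash away and leave the reporter alone, so that light tracks infection. A basic Tat peptide deserves a second look, because it enters cells and can bind TAR, the RNA through which viral Tat switches on this reporter. It lacks the activation domain, so any interference would lower the signal and exaggerate potency.

To matter, though, enough intact peptide must remain in the nucleus when new proviruses start expressing, roughly 12–24 hours later. Much of it stays in endosomes, other RNA competes for the remainder, and an unmodified arginine-rich peptide is typically degraded within hours. Substantial suppression therefore seems unlikely.

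Cell loss would also look like inhibition. Two hours with this short, non-amphipathic peptide is usually well tolerated, so I'd mainly question the top dose or two. Finally, a heavy inoculum could saturate the signal and push the midpoint upward, so stay within the linear range of your virus titration.

I expect your midpoint to approximate the concentration that prevents half the infections under these conditions, probably within about twofold. To confirm that, measure viability and give the same two-hour peptide pulse several hours after infection, once entry is complete. It should leave the signal largely unchanged near your IC50.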